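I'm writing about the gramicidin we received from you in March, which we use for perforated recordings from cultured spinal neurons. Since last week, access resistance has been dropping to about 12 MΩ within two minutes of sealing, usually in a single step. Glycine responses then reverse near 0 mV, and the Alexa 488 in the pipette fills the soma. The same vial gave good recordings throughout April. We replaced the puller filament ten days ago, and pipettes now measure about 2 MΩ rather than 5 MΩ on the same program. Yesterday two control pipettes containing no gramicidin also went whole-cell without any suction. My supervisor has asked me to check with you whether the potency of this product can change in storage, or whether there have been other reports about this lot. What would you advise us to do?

The most likely cause is the larger pipette tips since your filament change. Your patches are rupturing, as the sudden drop, dye entry and reversal near 0 mV all show. Because this also happens without gramicidin, the product is unlikely to be responsible.

Gramicidin can lose activity, particularly in solution or with moisture, but that would make perforation slower. I can't confirm here whether there are other reports on your lot, but technical support can check against the lot number.

I would suggest the following:

- Recalibrate the puller, since each filament heats differently. Check its alignment, run a ramp test if available, and adjust the heat until you are back at 5 MΩ. More heat generally gives finer tips.
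- Seal a few pipettes without gramicidin. They should stay cell-attached for at least ten minutes.
- If they still rupture, check for residual suction in the pressure line, then check solution osmolarity and try another culture batch. Light fire-polishing can also help.
- Once the controls hold, return to your April protocol with freshly diluted gramicidin. Access should fall gradually over roughly 15 to 40 minutes, with Alexa excluded from the soma.

Pipettes from a neighbouring lab's puller would give you the same test today. Please exclude the affected recordings from chloride measurements. You should only need a new vial if stable seals fail to perforate with fresh stock.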